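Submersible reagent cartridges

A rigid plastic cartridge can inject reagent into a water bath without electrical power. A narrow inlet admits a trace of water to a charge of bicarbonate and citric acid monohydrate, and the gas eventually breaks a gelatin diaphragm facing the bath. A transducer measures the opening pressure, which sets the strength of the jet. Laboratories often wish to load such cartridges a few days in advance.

A soaking gelatin diaphragm appears to grow steadily weaker, so anything that delays the gas lowers the opening pressure. Drying the acid for storage does just that by removing water the reaction uses, and may cost half the pressure or more. Keep the monohydrate, and instead load and heat-seal the cartridges in foil at 15–19% relative humidity. If the acid must be dried, shield the diaphragm from liquid until pressure has built. The size of the effect is uncertain in this geometry, so verify it with fresh and stored cartridges.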